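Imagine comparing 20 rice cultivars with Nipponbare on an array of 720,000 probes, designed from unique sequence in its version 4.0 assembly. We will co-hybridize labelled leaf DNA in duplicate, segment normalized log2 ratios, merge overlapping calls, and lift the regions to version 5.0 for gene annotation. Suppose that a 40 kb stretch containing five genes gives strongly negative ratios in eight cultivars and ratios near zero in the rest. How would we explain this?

Array comparative hybridization was developed largely on human DNA. It relies on test and reference being similar enough to hybridize equally, on probes representing single loci, and on most of the genome having equal copy number for normalization. Cultivated rice meets these conditions reasonably well. It is diploid, the probes were chosen from unique sequence, and inbreeding makes most differences homozygous, so missing sequence gives an especially strong signal.

Sequence divergence is the main alternative to absence, since indica cultivars differ from the japonica reference more than two humans do. However, typical divergence of roughly half a percent leaves most long probes with no mismatch or only one. That cannot produce strongly negative ratios across 40 kb, which would contain about 75–80 probes at average spacing. An exceptionally diverged haplotype could do so, particularly in a resistance gene cluster, but it is the less likely explanation.

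The change of assembly could also misplace the region or alter its gene count. It cannot create the contrast between cultivars, however, because hybridization depends on the probe sequences rather than their coordinates. An intact lift to version 5.0, with probes remaining together and in order, is enough to support the annotation.

The likeliest explanation is a presence/absence polymorphism: the eight cultivars lack this 40 kb segment and its five genes, while the other twelve carry it at the same copy number as Nipponbare. Matching boundaries would suggest one inherited haplotype, possibly following subspecies ancestry. The array alone cannot say whether the segment was deleted in their ancestors or gained in the lineage leading to Nipponbare, which would require comparison with wild relatives. PCR within the segment and across its junction would confirm the absence.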